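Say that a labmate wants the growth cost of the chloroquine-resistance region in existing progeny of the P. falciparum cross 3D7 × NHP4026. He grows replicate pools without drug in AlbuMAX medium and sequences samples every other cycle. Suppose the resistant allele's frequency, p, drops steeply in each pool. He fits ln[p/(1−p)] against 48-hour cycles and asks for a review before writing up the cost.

His approach is sound. The supplement becomes a concern with costs such as that of losing an invasion ligand, which can be barely visible in AlbuMAX and severe in human serum. Those call for competitions in both media. Here he is measuring the chloroquine-resistance region in 3D7 × NHP4026 progeny, whose large cost is similar with either supplement, so AlbuMAX alone is adequate.

He should take the negative of his fitted slope as the cost per cycle, give its error across replicate pools, name the medium in his methods and write it up.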